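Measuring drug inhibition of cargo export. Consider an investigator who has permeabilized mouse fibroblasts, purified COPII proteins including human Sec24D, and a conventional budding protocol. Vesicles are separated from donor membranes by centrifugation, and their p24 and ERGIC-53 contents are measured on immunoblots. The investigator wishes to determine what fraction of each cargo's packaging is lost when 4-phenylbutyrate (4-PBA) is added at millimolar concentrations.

Begin by replacing acetate with chloride in the reaction, the last membrane wash, the protein stocks and the salt controls. A suitable buffer is 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, with NaCl added to balance sodium 4-PBA.

Conventional budding buffers supply 110–160 mM acetate. Although adequate for routine work, they contain a potential competitor in large excess, because acetate binds the B-site arginines through which Sec24 recognizes export signals and 4-PBA. The likely consequences are weaker baseline capture and underestimated inhibition. Their size is not established, but it can be measured by testing each anion with and without drug at equal ionic strength.

Titrate the drug around 10 mM in 10-minute reactions at 37°C. Include Sec24D L750W to represent complete blockade, and assess membrane integrity with ribophorin I and a coat-free reaction.

Blockade also reduces vesicle output. Each cargo's treated/control ratio is therefore divided by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, which should vary together. One minus this corrected ratio is the fraction of packaging lost.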